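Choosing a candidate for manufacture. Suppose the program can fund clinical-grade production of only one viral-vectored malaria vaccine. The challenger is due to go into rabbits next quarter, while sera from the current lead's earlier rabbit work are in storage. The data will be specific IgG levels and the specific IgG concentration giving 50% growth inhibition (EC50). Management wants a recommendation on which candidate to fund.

1. Immunize a new group with the lead, on its original regimen, alongside the challenger. Identically vaccinated cohorts can differ two- to threefold in EC50, even with old sera retested, which could send the money to the wrong candidate.
2. Randomize one batch of rabbits, including negative controls, and match the interval from final dose to bleed. This keeps animal batch and timing from favoring either candidate.
3. Set group sizes from the spread of log EC50 between animals and the smallest difference that would change the funding choice.

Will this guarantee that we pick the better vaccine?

No. It removes the between-study difference from the comparison, but animals still vary. Evidence on cohort shifts is too thin to say how often they occur.

4. Assay everything together, balancing groups across plates. Keep stored sera separate, and check them against their original values to monitor the assays.
5. Base the recommendation only on the concurrent groups, using the EC50 ratio, its confidence interval and specific IgG levels, since equal potency can conceal a much weaker response.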